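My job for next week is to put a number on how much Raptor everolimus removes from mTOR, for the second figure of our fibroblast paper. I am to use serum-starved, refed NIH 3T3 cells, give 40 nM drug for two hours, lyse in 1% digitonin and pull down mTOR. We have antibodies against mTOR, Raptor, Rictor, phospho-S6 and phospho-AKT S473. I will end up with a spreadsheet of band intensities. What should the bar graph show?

Each partner band will reflect two things: how much mTOR my beads catch, and how much partner stays with that mTOR through lysis and washing. I want the second, so I need a denominator that tracks the first.

Rictor is tempting, since brief everolimus spares mTORC2 signaling. But under exactly these conditions the drug lowers Rictor recovery too. Dividing Raptor by Rictor would hide part of the Raptor loss, and rejecting lanes with faint Rictor would mean throwing away good IPs. My denominator has to be precipitated mTOR.

1. I will set up starved, refed vehicle and refed everolimus dishes. Starvation will last 12 hours, with drug present for the last hour and throughout one hour of refeeding.
2. I will lyse in digitonin, save inputs, and precipitate mTOR from equal amounts of protein.
3. I will probe IPs and inputs for mTOR, Raptor and Rictor, and those same inputs for both phosphoproteins.
4. For each partner, I will calculate (partner / precipitated mTOR) with everolimus, divided by (partner / precipitated mTOR) with vehicle. I expect both values to be below one.
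5. If mTOR itself fades in proportion to its partners, I will look into capture and extraction.
6. I will compare the treated ratios with the starved ones. An hour of refeeding raises Rictor recovery by roughly 30%, so this helps me tell whether the drug merely blocks that rise or takes recovery below baseline.

For signaling I will go by the phospho-blots, where I expect S6 phosphorylation to fall and AKT S473 to hold. Less Rictor alongside preserved phospho-AKT will go into the legend as reduced recoverable association.

So the figure gets two sets of bars, Raptor per mTOR and Rictor per mTOR, each relative to refed vehicle, with the phospho-blots beside them.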